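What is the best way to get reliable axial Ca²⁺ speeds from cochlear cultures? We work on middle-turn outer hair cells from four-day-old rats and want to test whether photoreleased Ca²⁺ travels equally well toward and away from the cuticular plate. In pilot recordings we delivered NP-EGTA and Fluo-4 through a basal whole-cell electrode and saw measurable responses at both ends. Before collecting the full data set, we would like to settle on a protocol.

Drop the electrode and load intact cells with membrane-permeant esters. Your pipette continuously replenishes NP-EGTA, which captures Ca²⁺ and probably drains signals travelling toward the base. Patching can slow spread roughly threefold and produce the very asymmetry you are testing for, which outweighs its control over concentrations.

1. Make 4 mM stocks of NP-EGTA AM and Fluo-4 AM in DMSO. Just before use, bring each to 20 µM in DMEM with 250 µM sulfinpyrazone.
2. Load for 40 minutes at 37°C, wash three times with L-15, and image without delay at room temperature.
3. Flash one end with a UV spot about 5 µm across. Begin around 5 ms and increase only until the far end responds.
4. Express each pixel as (F − F₀)/F₀, using its preflash mean as F₀. Estimate speed from the slope of distance against half-rise time.

Ester uptake varies, so compare similar amplitudes from the same batch. The evidence for this advice is limited, and a small real asymmetry remains possible, so let your unpatched cells decide the question.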